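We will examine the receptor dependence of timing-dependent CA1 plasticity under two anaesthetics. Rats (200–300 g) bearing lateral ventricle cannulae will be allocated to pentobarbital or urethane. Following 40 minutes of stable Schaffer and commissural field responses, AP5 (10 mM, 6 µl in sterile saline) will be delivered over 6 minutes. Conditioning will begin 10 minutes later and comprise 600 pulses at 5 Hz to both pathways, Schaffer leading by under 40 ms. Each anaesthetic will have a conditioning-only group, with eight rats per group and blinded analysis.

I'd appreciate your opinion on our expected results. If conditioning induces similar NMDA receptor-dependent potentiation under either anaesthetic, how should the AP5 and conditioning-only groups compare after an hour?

The infusion contains 60 nmol of AP5. A little may remain in the cannula or track back along it, but a primed injector delivering 1 µl per minute should put most into the ventricle. From there, some leaves with the cerebrospinal fluid and some diffuses into the adjacent hippocampus. AP5 is polar and is not appreciably metabolised on this timescale, so dilution and clearance are the main losses.

Could too little reach CA1? Dilution into roughly 300 µl of cerebrospinal fluid gives about 200 µM, while tens of micromolar generally suffice to block induction. Tissue levels will lag and be lower, and racemic AP5 is about half as potent as the D form, but there is a reasonable margin. Conditioning starts 16 minutes after infusion begins and lasts two minutes, so drug should be present when needed. Later washout will not restore potentiation that was never induced.

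The saline follows the same route, and because the comparison groups receive no infusion, its effects are formally confounded with those of AP5. However, 6 µl is only roughly two per cent of total cerebrospinal fluid, is isotonic, and arrives more slowly than the rat's own production of roughly 2 to 3 µl per minute. To mimic the drug, it would have to abolish plasticity ten minutes later while sparing ordinary transmission, which is unlikely. Pressure injury or electrode movement should show in test responses before conditioning. A vehicle group would tighten attribution without changing the prediction.

After an hour, both conditioning-only groups should show similar, sustained increases in field EPSP slope in whichever pathways potentiate. Both AP5 groups should remain near 100% of baseline, with little change from the infusion itself, since test responses are mainly AMPA receptor-mediated. The expected result is a clear AP5 effect of similar size under pentobarbital and urethane, with little drug-by-anaesthetic interaction.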